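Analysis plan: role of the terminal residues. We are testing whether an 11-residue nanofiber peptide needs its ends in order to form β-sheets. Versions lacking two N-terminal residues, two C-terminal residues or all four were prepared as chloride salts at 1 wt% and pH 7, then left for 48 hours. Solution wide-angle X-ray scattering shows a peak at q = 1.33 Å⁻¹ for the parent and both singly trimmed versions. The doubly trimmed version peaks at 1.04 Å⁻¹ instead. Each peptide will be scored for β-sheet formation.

The doubly trimmed peptide has gained a peak at d = 2π/q = 6.0 Å, so something in it is still ordered. This could be sheet stacking, tighter than the customary 8–12 Å, and β-sheet fibrils need not show the 4.7–4.8 Å reflection. We will therefore score β-structure by infrared spectroscopy of trifluoroacetate-free samples in D₂O, at the same concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹, plus fibrils in cryo-electron micrographs, will be scored as "differently packed β-sheets." If the band is absent, we will consider other conformations. Stacking will remain a hypothesis unless aligned-sample diffraction confirms it.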